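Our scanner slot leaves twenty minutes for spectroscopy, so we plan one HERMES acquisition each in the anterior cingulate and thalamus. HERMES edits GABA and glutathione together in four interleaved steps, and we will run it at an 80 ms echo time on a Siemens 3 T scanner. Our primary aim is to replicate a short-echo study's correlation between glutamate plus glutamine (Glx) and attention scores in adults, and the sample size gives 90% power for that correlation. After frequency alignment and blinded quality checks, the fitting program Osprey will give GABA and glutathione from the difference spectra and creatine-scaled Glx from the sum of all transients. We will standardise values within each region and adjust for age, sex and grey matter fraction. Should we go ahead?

Glx is the primary outcome, so what matters most is whether the HERMES sum ranks people as a short-echo measurement would. Frequency drift could disturb the editing, but alignment and quality checks offer reasonable protection. Creatine scaling adds its own variation, although that is routine, and adjusting for grey matter removes an important part of it.

The editing pulses do more than select GABA and glutathione. The GABA pulse at 1.9 ppm also reaches glutamate and glutamine protons near 2.1 ppm, altering their coupled signals in half the transients. Summing does not undo this. A matching basis set can model the nominal effect, but small frequency offsets make the actual effect vary among participants.

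The 80 ms echo time also changes the measurement. These strongly coupled multiplets dephase and lose amplitude, making glutamine particularly hard to separate from overlapping signals. With a T2 around 180 ms, relaxation alone leaves about 64% of the signal, against 85% at 30 ms, so individual relaxation differences count for more. The thalamus, with its broader lines, is likely to suffer most. Having many transients reduces random noise but leaves these fitting and relaxation errors.

Standardising within regions would remove a constant offset or scale factor, but it cannot repair a changed ordering of participants. For illustration, a true correlation of 0.30 needs about 113 people for 90% power. If HERMES Glx correlated at 0.6 with short-echo Glx, the expected association could fall to 0.18 and power to about 50%. A null result would then say little about the original finding.

I would not go ahead unchanged, because I think poor agreement is likely enough to endanger the replication, although results on this differ between labs. Add a short-echo acquisition in each voxel, matched to the original method, as the primary Glx measure. At 64 transients and a two-second repetition time, that costs a little over two minutes per region. Take the time from HERMES, keeping it in just one region if the slot requires.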